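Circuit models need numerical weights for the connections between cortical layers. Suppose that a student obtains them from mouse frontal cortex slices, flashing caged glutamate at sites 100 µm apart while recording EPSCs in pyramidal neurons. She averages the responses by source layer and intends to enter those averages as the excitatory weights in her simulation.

Such weights already contain inhibition. Every flash recruits fast parvalbumin interneurons, which seem to block nearby excitatory spikes, concealing more input in some layers than others. She should take her weights from maps made while those interneurons are hyperpolarized through halorhodopsin, using yellow (593 nm) light that starts 7 ms ahead of the flash and ends 60 ms afterward. This brief suppression avoids the seizure-like activity of GABA-A blockade. The weights remain minimum estimates. As supporting data are few, she should also map each cell without yellow light and compare the results layer by layer.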